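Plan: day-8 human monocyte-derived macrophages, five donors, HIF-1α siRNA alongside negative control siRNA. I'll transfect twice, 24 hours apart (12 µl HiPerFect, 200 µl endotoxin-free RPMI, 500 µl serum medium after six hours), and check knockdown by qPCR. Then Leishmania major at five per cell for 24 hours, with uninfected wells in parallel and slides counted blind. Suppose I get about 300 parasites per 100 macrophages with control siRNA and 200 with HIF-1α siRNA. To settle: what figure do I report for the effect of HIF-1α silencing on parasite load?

The relevant comparison is HIF-1α siRNA against control siRNA within each donor. Two rounds of lipid and RNA could activate the macrophages somewhat and shift their parasite load. To create this difference, though, the procedure would have to act differently in the two arms, and both get the same reagent, timing and medium changes. Any general effect of transfection is already included in the control value of 300. Those cells also carry about three parasites each, so there is a substantial infection against which to measure a fall. Transfection itself does not explain the gap, and the negative control siRNA is the right denominator.

The ratio is 200/300, or 0.67, which is a fall of 100 parasites per 100 macrophages. Since donors usually differ in how heavily their cells become infected, I'll calculate that ratio for each donor, then take the geometric mean and its 95% confidence interval, with a paired test on the log counts. The sample size is five donors, however many cells I count. The qPCR knockdown goes alongside the result, without scaling the effect up to a hypothetical complete knockdown.

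I'll report that HIF-1α silencing reduced parasite load at 24 hours by about 33% relative to control siRNA, from roughly 300 to 200 parasites per 100 macrophages.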